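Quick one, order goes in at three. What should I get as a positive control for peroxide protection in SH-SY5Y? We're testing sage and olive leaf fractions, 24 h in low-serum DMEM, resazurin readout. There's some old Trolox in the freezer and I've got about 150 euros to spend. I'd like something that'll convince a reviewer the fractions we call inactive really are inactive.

Order N-acetylcysteine, plus carnosic acid as a phenolic comparator. Small packs of both should fit your budget. Also borrow some Neurobasal-A and antioxidant-free B27, because low-serum DMEM can hide protection by carnosic acid, a major sage phenolic, so an active fraction could look inactive.

- NAC is your dependable control for every plate. Use 1 to 2 mM with the peroxide, from a fresh stock adjusted to pH 7.4.
- Pilot carnosic acid at 1, 5 and 10 µM, added with the peroxide.
- I wouldn't rely on the Trolox. Its condition is unknown, and even fresh material can protect only partly against peroxide.

NAC alone won't establish that a fraction is inactive. It can consume peroxide directly and works in either medium. A convincing negative needs a phenolic control that works on the same plate. If money remains, hydroxytyrosol (10 to 50 µM) is a closer match for olive. Quercetin (3, 10 and 30 µM) is a cheaper but less certain fallback.

One day before treatment, move cells into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27. Not every compound benefits, so run DMEM alongside, ideally pyruvate-free, because pyruvate destroys peroxide and distorts the challenge.

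Titrate fresh peroxide to about 50% viability in each medium, then test each fraction at three or more concentrations, say 1, 10 and 50 µg/mL, both added with the peroxide and overnight beforehand. Include fraction-only wells, since toxicity can hide protection and phenolics can generate peroxide in DMEM. Replace the medium before adding resazurin and run cell-free blanks, as antioxidants can reduce the dye.

If carnosic acid fails in Neurobasal too, check its stock and the injury level before scoring anything. Report your negatives as no protection detected in that medium at that injury level.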